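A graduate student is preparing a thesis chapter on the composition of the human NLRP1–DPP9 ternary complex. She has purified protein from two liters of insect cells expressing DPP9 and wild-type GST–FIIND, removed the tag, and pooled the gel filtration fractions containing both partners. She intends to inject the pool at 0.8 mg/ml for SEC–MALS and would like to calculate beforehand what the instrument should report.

Begin with the available parts. A DPP9 dimer contributes 200 kDa, a complete FIIND 35, and a free UPA 18. Ternary assembly takes all three, but ZU5 keeps hold of UPA after autocleavage, leaving her culture short of the last ingredient.

What she copurified is therefore probably the rapidly exchanging binary complex, perhaps with uncleaved oligomers. Its fractional occupancy is θ = F/(Kd + F), where F is free FIIND. For Kd near 3 µM and F diluted to 0.5 µM, θ is roughly 15%. Occupancy falls further as FIIND lags behind on the column, so the mass approaches 200 kDa despite the promising purification.

It follows that UPA must be expressed separately. She should coinfect with DPP9, GST–FIIND (preferably the largely monomeric M1184V), and SUMO–UPA joined at residue 1213, which host proteases trim to the native N-terminus. After purification without oligomer fractions, a separate fit of the leading peak should give 250–265 kDa, against 306 for two loaded protomers.

This assignment rests on partly resolved peaks, and labs disagree, so she should test it against a matched batch lacking SUMO–UPA.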